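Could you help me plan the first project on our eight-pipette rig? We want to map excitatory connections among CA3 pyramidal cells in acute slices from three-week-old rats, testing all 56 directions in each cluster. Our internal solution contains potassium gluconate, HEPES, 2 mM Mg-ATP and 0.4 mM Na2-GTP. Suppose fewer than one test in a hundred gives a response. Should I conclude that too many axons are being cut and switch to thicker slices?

Test your internal solution first. In sequential paired recordings from rat CA3 slices, including ATP and GTP conceals most pyramidal-to-pyramidal connections, lowering detection from roughly 4% to below 1%. That effect isn't established for rigs that patch many cells at once.

Make one batch with both nucleotides and one with neither. Alternate them across slices from the same rats, test hundreds of pairs per batch, and score blind. If the nucleotide-free batch gives a clearly higher rate, your usual solution is masking connections. Keep the slice thickness as it is while you run this comparison.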